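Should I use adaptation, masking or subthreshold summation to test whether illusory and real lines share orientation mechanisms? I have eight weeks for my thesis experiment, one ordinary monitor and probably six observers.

Use adaptation, and measure whether the tilt aftereffect transfers between real and illusory lines. The effect is typically a couple of degrees within a type, works on an ordinary monitor and is measurable in individuals. Masking is harder to interpret because the mask can disrupt the inducers, while subthreshold summation gives small effects and needs fine contrast control.

Cross real and illusory adaptors with real and illusory tests. Make the illusory line from offset abutting gratings, about 4 to 5 degrees across, in a circular window. Keep the inducer orientation the same for both adaptor tilts and randomize their phase, so that inducer adaptation can't explain the result.

Draw the real line over the same inducers with their offsets removed, placed midway between the adaptor's lines. Plain gray would change the background along with the contour type, which can hide transfer even at equal mean luminance. A strong test can also hide it, so pilot a faint line of roughly matched visibility as well as a black one.

Adapt at 15 degrees either side of vertical for 60 seconds, with 5 second top-ups. After a 300 ms blank, show the test for about 100 to 200 ms and ask whether it tilts left or right. Run interleaved staircases totaling about 120 trials for each combination and adaptor direction, and take half the difference between the two directions' points of subjective vertical as the aftereffect. That is 960 trials, or four sessions of about 45 minutes per observer with baselines for each test display and breaks. Use one adaptor type and direction per session to limit carryover, and counterbalance the order.

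Allow two weeks for building and piloting, three for collection and three for analysis and writing. In the pilot, confirm that both same-type aftereffects are clear, and add a control adaptor with the inducers aligned so that there is no contour. The benefit of matching backgrounds is uncertain in size, so try a test on gray too. Use a chin rest and hide the screen edges.

Plot every observer with confidence intervals. Transfer supports at least partly shared mechanisms and may well be small and asymmetric, but six people can't establish its absence. If adaptation proves too tiring, fall back on the simultaneous tilt illusion with the same four pairings, which is quicker but shows interaction rather than shared adaptation.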